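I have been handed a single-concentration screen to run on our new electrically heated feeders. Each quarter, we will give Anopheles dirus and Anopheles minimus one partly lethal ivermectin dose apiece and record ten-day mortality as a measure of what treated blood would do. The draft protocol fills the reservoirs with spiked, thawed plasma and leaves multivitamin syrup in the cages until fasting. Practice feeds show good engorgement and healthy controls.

With only one dose, anything that alters killing will look like altered susceptibility, and new feeders won't change that. My first concern is the plasma. At the same concentration, it kills fewer dirus and more minimus than whole blood does. Healthy controls cannot expose this, and no shared correction can repair errors that run in opposite directions.

I'll specify fresh whole blood, adding one part drug, diluted in AB-positive plasma in amber glass, to 99 parts blood. Freezing a year's supply of whole blood won't work, because few females would feed on it.

The syrup also needs a cutoff, since prolonged vitamins can make dirus look substantially more tolerant. I'll offer 5% syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, then water for 16–20 hours before feeding at 5–7 days old. Engorged females go back on 10% sucrose.

The survival benefit of that short course is still uncertain. Before fixing the screening doses, I'll run full curves for both species alongside sucrose-only females from the same cohorts, checking that baseline mortality stays low and the LC50 barely moves.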